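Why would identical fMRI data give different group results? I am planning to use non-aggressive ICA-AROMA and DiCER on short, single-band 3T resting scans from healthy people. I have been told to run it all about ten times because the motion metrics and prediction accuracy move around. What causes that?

ICA converges on different components from different random starts, so each run removes different signal. In these scans, that shifts motion metrics and prediction accuracy even in large cohorts. DiCER widens the spread, though why is unsettled: it might magnify ICA's differences or contribute its own. Fixing the seed merely reproduces one ICA solution.

Keep preprocessing and exclusions constant, launch ICA-AROMA with about ten different starts, and take each separately through every later step, DiCER included. Report each outcome's mean, minimum and maximum.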